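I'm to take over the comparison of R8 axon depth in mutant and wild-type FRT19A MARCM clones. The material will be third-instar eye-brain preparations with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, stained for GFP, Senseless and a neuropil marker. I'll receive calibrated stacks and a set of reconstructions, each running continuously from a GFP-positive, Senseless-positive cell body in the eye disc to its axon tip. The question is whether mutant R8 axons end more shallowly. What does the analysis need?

Every reconstruction begins at a GFP-positive cell body in the disc, and that cell has Senseless. That gives me both the clonal origin and the R8 identity of each axon I'll measure.

The origin matters in this genotype because Bolwig's nerve stains for GFP despite Tub-Gal80. It travels through the optic stalk and past the lamina, so someone picking green fibers in the brain could take it for an R8 axon. But it has no cell bodies in the disc, and all of my axons are continuous with one. I can use the reconstructions as supplied and do an ordinary depth comparison.

1. I'll have the files coded so that I measure without knowing the genotype, keeping the larva and lobe identifiers attached to each axon.

2. I'll use the neuropil channel to mark the deep boundary of the lamina, applying one definition to all the stacks.

3. For each reconstruction, I'll measure the distance in micrometers from that boundary to the tip, working in three dimensions. Tips beyond the boundary get positive values, and tips short of it get negative ones.

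4. I'll note each cell body's ommatidial row behind the morphogenetic furrow. Photoreceptors develop in sequence, so I want to compare axons of similar age.

5. Within matching ranges of rows, I'll average the depths for each larva. Axons from one animal aren't independent, so larvae will be my replicates.

6. I'll decode the files, plot the values for each animal, and estimate the mutant minus wild-type difference with a confidence interval.

R8 normally projects through the lamina into the medulla, so positive depths are what I expect from mature control axons. If mutant tips lie consistently shallower at matched rows, I'll report that mutant R8 axons extend less far at this stage. I'll start by getting the files coded and marking the lamina boundaries.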